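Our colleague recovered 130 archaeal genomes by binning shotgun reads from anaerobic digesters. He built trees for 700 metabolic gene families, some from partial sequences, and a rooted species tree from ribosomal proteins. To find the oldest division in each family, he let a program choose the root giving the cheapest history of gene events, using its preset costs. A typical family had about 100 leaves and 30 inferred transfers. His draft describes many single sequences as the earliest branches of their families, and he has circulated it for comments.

Those lone early branches may be artifacts. Thirty transfers among 100 leaves is 0.3 per leaf, well beyond the range where parsimony reconciliation roots reliably. Heavy transfer pushes its roots toward the tips, eventually making them little better than random. Errors in trees built from partial sequences make matters worse. Genomes binned from metagenomes are as exposed to this as genomes from cultures.

The analysis should be redone as follows.

1. Root every family by minimal ancestor deviation (MAD). For a candidate root, calculate 2d(a,i)/d(i,j) − 1 for each pair of leaves i and j, with a their common ancestor and d the distance along the tree. Take the root with the smallest root mean square. This change matters most, because branch-length rooting is much less sensitive to transfer and reconstruction error.
2. Reconcile those rooted trees with the species tree and recount transfers per leaf.
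3. Keep MAD above about 0.05 transfers per leaf, which will probably cover most families. The looser limit of 0.1 suits only nearly error-free trees. Both limits are approximate, since counts depend on costs and tree quality.
4. Root the remaining families by parsimony with loss 1, duplication 2 and transfer 5, replacing the preset transfer cost of 3. Frequent transfer is no reason to lower that cost. Raising it helps even then, though too little to rescue transfer-rich families.
5. For widespread families, divide the number of leaves on the smaller side of the root by the number on the larger. Unless transfers often cross the deepest species split, these ratios should resemble the species tree's. Agreement is only indirect support.

He should not discard a MAD root because it costs a few percent more to reconcile. He should, however, flag families with very uneven evolutionary rates, which can mislead MAD. The revised costs are for placing roots and may not improve event counts or inferred family origins.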